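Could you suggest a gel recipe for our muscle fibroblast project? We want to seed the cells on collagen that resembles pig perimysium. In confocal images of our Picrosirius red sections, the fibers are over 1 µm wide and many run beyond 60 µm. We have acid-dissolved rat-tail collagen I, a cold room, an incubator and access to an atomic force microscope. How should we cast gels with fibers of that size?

Assemble the collagen at 37 °C with 8 kDa polyethylene glycol (PEG) at 100% fractional volume occupancy (FVO). Gelling at 4 °C enlarges fibers, but is unlikely to give the long, thick bundles you need.

Polymer size is the key choice. At the same occupancy, 35–300 kDa PEG gives intermediate fibers and 1000 kDa gives short microfibers, possibly because viscosity hinders assembly. Collagen without a crowder is finest of all.

1. Extract widths and lengths from your tissue images by ridge detection.
2. Calculate final PEG in mg/mL as FVO × M / (2.52 × R³), with FVO as a fraction, M in g/mol and hydrodynamic radius R in nm. Entering 1, 8000 and 2.5 gives about 200 mg/mL. Bracket this in a pilot, since the assumed radius is cubed.
3. Dissolve PEG in PBS at double strength, about 400 mg/mL.
4. Prepare collagen at 2.25 mg/mL, neutralized to pH 7.5, and mix it 1:1 with that stock to give about 1.1 mg/mL.
5. Cast and incubate for one hour at 37 °C.
6. Wash twice with PBS, add medium and seed.
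7. Make a fine-fibered control with 400 Da PEG, which crowds little, at matched osmotic pressure.
8. Image by confocal reflectance and repeat the same ridge analysis. Field edges truncate long fibers, and resolution limits small widths. If the bundles are too large, raise the PEG molecular weight at constant FVO.
9. Measure stiffness. Expect bundled gels to be roughly five times stiffer, so you cannot attribute fibroblast responses to architecture alone.

The evidence comes from one laboratory's rat-tail collagen system, which makes your imaging check important. Do not extend it to low occupancy or other crowders, and assess density and alignment separately.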